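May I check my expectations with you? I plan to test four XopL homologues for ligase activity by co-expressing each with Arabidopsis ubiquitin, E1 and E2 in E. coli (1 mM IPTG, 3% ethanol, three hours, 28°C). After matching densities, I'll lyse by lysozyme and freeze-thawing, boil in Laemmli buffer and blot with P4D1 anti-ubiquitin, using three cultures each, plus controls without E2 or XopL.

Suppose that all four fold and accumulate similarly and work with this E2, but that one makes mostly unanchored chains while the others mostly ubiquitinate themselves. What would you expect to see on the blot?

I'd expect all four to give strong ubiquitin signal above the controls, but with the odd one's pattern starting much lower on the gel.

P4D1 recognises free ubiquitin, free chains and conjugates, so position is what separates them. Unanchored chains should form a ladder from diubiquitin, at roughly 17 kDa, climbing in steps of about 8 kDa and probably merging into a smear. Self-ubiquitination carries the whole ligase along, so the other three should give a ladder or smear beginning one ubiquitin above the mass of your XopL construct, with much less below it.

Could long free chains blur that distinction? They would overlap with modified XopL near the top, but the short rungs should still stand out, so I'd use a gradient gel that retains them. Similar accumulation and matched densities make the lanes comparable.

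Without E2 or XopL, I'd expect mainly monoubiquitin near 8.5 kDa, perhaps with a few faint E1 or E2 adducts or short chains. Your three cultures should agree on these patterns.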